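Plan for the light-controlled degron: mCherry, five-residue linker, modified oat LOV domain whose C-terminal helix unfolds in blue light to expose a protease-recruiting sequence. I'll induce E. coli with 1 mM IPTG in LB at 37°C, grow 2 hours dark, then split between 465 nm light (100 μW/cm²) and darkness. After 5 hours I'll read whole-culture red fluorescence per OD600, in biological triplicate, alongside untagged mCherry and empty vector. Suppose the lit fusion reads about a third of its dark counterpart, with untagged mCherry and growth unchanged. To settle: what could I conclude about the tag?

Red fluorescence per OD600, after subtracting the empty-vector background, estimates the amount of mature mCherry per unit of biomass. The lit and dark cultures share their induction history, so the difference arises after the split. Untagged mCherry is unchanged, which rules out appreciable bleaching or a general effect of light on expression. Growth is also unchanged, so faster dilution cannot explain the drop. The effect needs both light and the tag.

Could unfolding the helix make the fusion aggregate, so that it goes dim without being degraded? For that to explain the result, about two thirds of the mCherry would have to lose its fluorescence. Light releases only one short helix, while the LOV core stays folded. mCherry is a separate, very stable barrel that is translated ahead of the tag, and folded fluorescent proteins generally keep fluorescing when a fusion partner pulls them into aggregates. Insolubility would matter if I were measuring cleared lysate, but I am reading whole cultures, so aggregated protein stays in the light path and still counts. It is a poor explanation for a loss this large, whereas proteolysis is just what exposing a protease-recruiting sequence should cause.

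The size of the effect reflects the balance of synthesis, maturation, dilution and removal, since IPTG is present throughout. It is therefore a change in protein level at five hours and does not give a half-life. Comparing lit with dark also measures only the light-dependent part, on top of any turnover in darkness.

Provided the triplicates agree, I can conclude that the tag works as a light-controlled degron. It lowers the fusion's level about threefold, or roughly 67%, after five hours of 465 nm light at 100 μW/cm², consistent with the degradation it was designed to trigger.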